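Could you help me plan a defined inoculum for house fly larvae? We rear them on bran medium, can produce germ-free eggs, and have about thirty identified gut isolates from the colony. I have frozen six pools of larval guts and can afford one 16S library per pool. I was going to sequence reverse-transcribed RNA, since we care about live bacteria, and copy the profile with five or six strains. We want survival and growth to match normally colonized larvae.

Spend those six libraries on DNA. An inoculum is mixed by cell number, whereas rRNA per cell changes with taxon and growth state. An RNA profile can magnify the leading genus, shrink the others, or rank a different genus first. Strains that support larvae in DNA-based proportions can give worse survival than no bacteria in RNA-based ones, so don't expect overlapping functions to make up for wrong ratios.

1. Extract total DNA from each pool with a bead-beating soil kit, then amplify and sequence V3–V4.
2. Match the dominant genera to your isolates. Each member's share is its mean relative abundance divided by the sum for all chosen members. Leaving taxa out raises the leader's share, so add members if it lands far above the range in your pools.
3. Set the total dose from plate counts of the bran your colony feeds on. For scale, 1 mL at 10^7 colony-forming units per mL per 100 sterilized eggs is a workable onion maggot dose.
4. Grow each strain alone, adjust all to equal viable density in nutrient-free buffer, and combine by share. A share of 0.25 means 2.5 mL in 10 mL.
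5. Compare survival and weight among mixture, natural-community and germ-free treatments, counting each dish as one replicate. Survival below the germ-free control means the mixture is doing harm. Don't rely on hatch, which can look normal with a harmful inoculum.
6. Culture survivors' guts to check composition, because larvae may retain the proportions you supplied. If they perform poorly, lower the dominant member before swapping strains.

The recipe evidence is narrow and other labs' results are mixed, so step 5 is your test of whether this holds in house flies. DNA also carries copy-number and dead-cell biases. Save some of each pool, and if funds allow later, sequence its RNA and compare leading and rare taxa at equal read depth.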